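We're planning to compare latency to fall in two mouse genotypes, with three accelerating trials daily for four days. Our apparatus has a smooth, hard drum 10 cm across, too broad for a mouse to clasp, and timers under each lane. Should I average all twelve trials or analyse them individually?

First consider whether each latency measures one thing, since a second input can flatter one group. In single-cell analysis, for instance, a cell label can win because its marker genes carry a scoring offset. The rotarod equivalent is time spent clinging and revolving, which can make the genotype that holds on better seem more coordinated.

That requires a mouse to stay attached while upside down. Your drum offers nothing to grasp, so the fall comes when walking fails, and there is no riding phase to score separately.

Use the fall times as planned. Keep all twelve as repeated measures, with the mouse as the independent unit. Mark trials that reach the time limit, test genotype for overall performance, and judge learning from improvement across trials.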